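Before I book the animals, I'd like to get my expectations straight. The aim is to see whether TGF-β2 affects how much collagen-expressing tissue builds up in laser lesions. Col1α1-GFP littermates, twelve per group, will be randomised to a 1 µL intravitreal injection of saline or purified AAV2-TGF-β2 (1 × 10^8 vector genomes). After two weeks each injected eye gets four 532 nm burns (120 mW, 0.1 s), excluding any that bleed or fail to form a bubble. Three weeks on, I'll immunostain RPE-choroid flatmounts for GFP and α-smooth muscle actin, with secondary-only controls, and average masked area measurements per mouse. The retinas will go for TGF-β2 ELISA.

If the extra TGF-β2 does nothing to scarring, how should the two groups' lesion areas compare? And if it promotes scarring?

My first thought is that saline matches the needle injury and injected volume, but not the capsid, vector DNA or preparation impurities. These could provoke inflammation that alters pericyte recruitment and scarring. To mislead me, though, that response would have to persist for two weeks and add appreciably to the intense inflammation of a laser burn. Purified AAV2 at 1 × 10^8 genomes is a low dose, and it mainly reaches the inner retina, so I'd expect little effect. A non-coding vector would test this formally.

I also wonder whether the injection or TGF-β2 could cloud the lens and weaken the burns. Requiring a bubble removes the failed ones, so substantial bias seems unlikely unless exclusions differ markedly between groups.

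Finally, TGF-β2 could brighten the collagen reporter in existing cells and push more pixels over threshold. That might shift lesion edges, but induced collagen expression is part of the intended readout, and α-smooth muscle actin provides a second measure.

If TGF-β2 does nothing to scarring, I'd expect similar GFP and α-smooth muscle actin areas in both groups. If it promotes scarring, both should be larger with the vector. I'd book the animals, and count a null result as informative provided the ELISA confirms raised TGF-β2.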